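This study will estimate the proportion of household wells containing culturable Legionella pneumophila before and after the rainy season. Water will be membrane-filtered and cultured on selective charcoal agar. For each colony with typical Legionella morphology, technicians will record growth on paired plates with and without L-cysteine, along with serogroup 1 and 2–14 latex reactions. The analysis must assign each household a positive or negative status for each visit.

We will classify typical, latex-negative colonies that grow slowly and sparsely without cysteine as presumptive L. pneumophila, even when that growth survives subculture. Both conventional criteria can fail in one strain, so excluding these isolates could understate prevalence.

Confirmation will require mip qPCR positivity or a species match on duplicate MALDI-MS with at least one score above 2.00. Households with only untested presumptive isolates will be listed separately from negatives. Because evidence for this pattern comes from Legiolert cultures, we will report how often it confirms among our filter isolates.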